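An ocean scientist would naturally assume that a filter rated at twenty micrometres lets one-micrometre bacteria through. Yet a fibrous cartridge with that rating can remove a third or more of them, probably by catching them deep in its mesh. The water that emerges understates their abundance.

A microbiologist similarly trusts ethanol to lift all the dye from a stained bacterial film. Some treated films retain more than untreated ones, so the liquids look alike although the staining differs. In both fields, a routine step keeps back part of the target, and precise measurement of the rest cannot reveal it.

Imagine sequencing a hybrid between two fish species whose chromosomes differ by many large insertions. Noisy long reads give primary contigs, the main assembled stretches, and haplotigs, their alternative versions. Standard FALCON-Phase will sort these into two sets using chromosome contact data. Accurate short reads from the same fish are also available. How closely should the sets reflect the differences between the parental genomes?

Here the filter is a requirement that each haplotig line up with its primary. What it holds back, as with the dye, is the difference of interest. We should suspect that the parents will seem too similar, although the loss in a species hybrid needs measuring.

FALCON-Phase trims every haplotig to its aligned span, and in structurally diverse genomes this can silently remove tens of megabases. Unlike a physical filter, it can simply be told to keep the ends. Edit its placement script so that each placed haplotig begins at zero and finishes at its full length. Then use Merqury to check that k-mers, short sequence words from the accurate reads, are almost as well represented after phasing as before. Finally, compare haplotypes using the unzip-style output, because the alternative pseudohaplotype format fills missing stretches with copies of the primary.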